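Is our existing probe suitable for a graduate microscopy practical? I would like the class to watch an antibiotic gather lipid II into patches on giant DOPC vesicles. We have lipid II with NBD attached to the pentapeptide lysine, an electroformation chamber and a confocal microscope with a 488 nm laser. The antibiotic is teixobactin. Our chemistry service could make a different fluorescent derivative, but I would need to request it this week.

Yes, use what you have. A dye on the lysine becomes a concern when the ligand engages the pentapeptide, or when nobody knows whether it does so in membranes. It can then hide clustering, and you would want the dye at the far end of the lipid tail. Your antibiotic is teixobactin, which binds the pyrophosphate and adjacent sugar and leaves the stem free in membranes. Lysine-labelled lipid II works for it, so a new derivative is unnecessary.

Electroform the DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Coat the slides with BSA, put teixobactin in 300 mM glucose on them, and add the vesicles. The denser sucrose inside makes them settle for imaging. Have the students excite at 488 nm and compare treated and untreated vesicles from the same batch at the same settings, looking for bright patches that appear only with the antibiotic.

In their reports, they can interpret such patches as lipid II clustering. The images alone do not prove that teixobactin oligomerises or explain how it kills bacteria.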